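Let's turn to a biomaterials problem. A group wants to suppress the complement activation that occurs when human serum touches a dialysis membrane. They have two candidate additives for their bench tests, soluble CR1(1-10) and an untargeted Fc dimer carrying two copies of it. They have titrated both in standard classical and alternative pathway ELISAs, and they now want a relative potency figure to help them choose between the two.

You might say that two copies and no targeting must mean twice the potency. But removing targeting leaves the tether in place. Where C3b is clustered, one bound CR1 unit can hold its partner beside another C3b. That is the likely reason why antibodies bearing two units can be about 6 to 12 times as potent as the monomer in alternative-pathway assays. The classical pathway, whose convertases are built on C4b, gives roughly the twofold you would predict.

So this group needs two figures. For each pathway, they should divide the monomer's IC50 by the dimer's, using moles of intact protein, the same plate and matched serum dilution. Halving that ratio gives the gain per unit, and a result well above one means more than addition.

Can they just borrow the 6 to 12? No, because it comes from one protein family, and their construct and surface differ. They should use their own ratios, then titrate both proteins on the membrane itself. If activation there is mainly alternative, the classical figure could badly undersell the dimer.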